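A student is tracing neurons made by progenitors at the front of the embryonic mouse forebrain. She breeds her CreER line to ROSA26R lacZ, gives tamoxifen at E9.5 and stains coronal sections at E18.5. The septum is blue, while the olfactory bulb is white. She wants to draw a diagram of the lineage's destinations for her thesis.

Excluding the bulb would confuse undetected descendants with absent ones. Visible neurons equal descendants multiplied by the fraction recombined, multiplied by the fraction of those expressing detectable reporter. Any factor near zero produces white tissue.

Test recombination first, including an E8.5 pulse, since suitable drivers let ROSA26R label most adult forebrain neurons. Then test expression using Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which omits progenitors, matching dose, timing, age and sections. Tau-only label suggests missed neurons. Such unexplained misses appear in Fgf8-CreER and Fgf17-CreER lineages, but evidence is qualitative and labs differ, so she must check her own.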